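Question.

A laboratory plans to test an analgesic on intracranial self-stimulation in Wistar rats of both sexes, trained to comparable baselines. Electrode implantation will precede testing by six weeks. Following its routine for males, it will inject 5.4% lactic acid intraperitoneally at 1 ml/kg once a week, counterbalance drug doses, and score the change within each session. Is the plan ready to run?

Model answer. Surgical pain is an unlikely confound after six weeks of healing.

The weakness is that a challenge established in one group is being transferred to another. Subjects that perform equally when undisturbed may tolerate very different insults, and before-and-after scores conceal any impairment carried into a session. If these females are more sensitive, their later scores could shrink simply because little responding remains to lose, mimicking analgesia.

In Fischer 344 rats, females can require only a third of the male concentration, 1.8% against 5.4%. Sparse evidence indicates that a single 5.4% injection can nearly abolish their responding, without full recovery in two weeks. The cause is unknown and findings vary between laboratories, so for Wistars this is a suspicion to test.

The plan is therefore not ready. Pilot ascending concentrations in each sex, stop at similar, partial reductions in maximal rate, and require every rat to recover its original baseline before another injection.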